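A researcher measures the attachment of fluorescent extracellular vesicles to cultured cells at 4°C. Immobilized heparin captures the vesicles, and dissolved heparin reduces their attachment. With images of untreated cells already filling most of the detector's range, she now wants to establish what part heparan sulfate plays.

**1. Do her observations show that heparan sulfate promotes attachment?**

They do not. Heparin carries more sulfate and interacts more broadly. Native heparan sulfate can actually impede the same vesicles, possibly by repelling them or covering better sites, although neither explanation is proven.

**2. What should she do, and which setting matters most?**

She should digest each surface separately with heparinases I and III, verify the loss, and include mock and chondroitinase treatments. Vesicles need repurifying and matching by count. Above all, she should reset gain using a digested sample, seeking a linear response from a tenth to five times control. In fibroblast systems, binding can double or nearly triple, which would overwhelm her present settings.

**3. How should she read the outcome?**

She calculates exp(mean(ln(treated/mock))) from fluorescence per nucleus across independent pairs and t-tests the log ratios against zero. Values reliably above one favor a barrier, while values below one favor an attachment role. Evidence is limited and differs among labs, so she should retest whenever the vesicle source or recipient changes.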